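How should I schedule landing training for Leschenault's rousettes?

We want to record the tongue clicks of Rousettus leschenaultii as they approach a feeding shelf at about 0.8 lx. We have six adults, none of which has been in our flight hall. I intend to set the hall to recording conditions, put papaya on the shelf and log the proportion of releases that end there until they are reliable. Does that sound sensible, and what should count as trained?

Best answer: I would teach the shelf's location with the lights on. Your bats' close relative, the Egyptian fruit bat, can fail to learn a perch in near darkness even though it can use a familiar one there. The likely reason is that sight reaches farther than sonar and gives the animal a layout to remember. That explanation is unproven, the evidence is slim, and applying it to your species is an extrapolation, so plot each bat's daily success to check. I would not assume it holds for less visual bats.

Begin at about 28 lx, with the shelf fixed in its final place and that place marked exactly. Put inaccessible papaya elsewhere so that smell does not give the answer away, and let the bats explore until they find the reward.

With the hall still lit, release them from varied spots, giving three minutes of rest after landings. A bat passes when it reaches 80% success on two consecutive days. Then drop to 0.8 lx, move nothing, and retrain until it passes again, however long that individual needs. Only then start recording. If one stalls, extra lit practice or gradual dimming is sensible, though neither has been tested. Bats dimmed straight after their first pass may adjust more slowly than well-practised ones.

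Accept landings that follow several approaches, and tally direct ones separately. Trained Egyptian fruit bats circle more in dim light and succeed about four times in five, so demanding a clean first approach could exclude good animals.

Your recordings may also capture bats steering largely from memory. To find out, move the shelf about 15 cm on no more than one mid-session trial a day, and see whether flights or clicks point at the old spot.

Finally, skip lit training if your question is how they learn without vision, and remember that they may still see at 0.8 lx.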